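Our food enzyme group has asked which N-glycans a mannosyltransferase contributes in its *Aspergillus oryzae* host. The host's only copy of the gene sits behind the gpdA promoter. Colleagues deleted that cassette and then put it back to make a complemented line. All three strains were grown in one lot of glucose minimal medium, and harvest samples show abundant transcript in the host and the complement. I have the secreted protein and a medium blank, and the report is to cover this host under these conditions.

The standard approach is to compare parent and deletion in minimal medium, and its weakness is that the parent may not express the gene there. Both profiles then match even though the enzyme is perfectly capable. That is the likely reason why wild-type *Aspergillus fumigatus* shows Och1-dependent glycans in Sabouraud broth and no detectable ones in minimal medium.

Here, though, the parent's copy has a constitutive promoter, and its transcript is present in the cultures I am about to analyse. There is no native promoter waiting for a missing cue. Adding rich medium would bring extra work and background without helping this report.

I will go ahead with the existing samples, releasing glycans from total secreted protein and running them with Man5GlcNAc2 to Man9GlcNAc2 standards. I will keep recording well after the largest standard. A host peak counts as enzyme-dependent if neither the deletion nor the blank contains it and the restored cassette brings it back. I will name structures only after mass spectrometry and mannosidase digestion.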